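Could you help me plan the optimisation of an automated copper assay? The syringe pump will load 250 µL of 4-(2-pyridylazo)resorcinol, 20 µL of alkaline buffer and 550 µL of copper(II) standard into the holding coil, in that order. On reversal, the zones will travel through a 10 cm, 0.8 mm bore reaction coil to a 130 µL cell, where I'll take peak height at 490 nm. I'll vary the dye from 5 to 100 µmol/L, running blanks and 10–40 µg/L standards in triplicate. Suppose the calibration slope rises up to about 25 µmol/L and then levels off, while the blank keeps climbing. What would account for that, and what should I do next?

Let's compare amounts first. Our top standard is only about 0.6 µmol/L copper, but the dye is diluted where the zones overlap. Adding more drives complexation towards completion, after which copper limits the signal. Free dye also absorbs at 490 nm, so the blank keeps rising.

Could the short coil be responsible? It holds only about 50 µL, but mixing also occurs in the holding coil and during reversal, and complexation is fast. Incomplete overlap could reduce sensitivity, but its geometry is the same throughout, so it should not create this plateau.

Does the blank really cancel? Copper consumes at most about 5% of the nominal dye at 25 µmol/L, and that effect is absorbed into the slope. Acid in the standards could matter more with only 20 µL of buffer, because pH changes both dye colour and binding, so we should match the acidity of blanks, standards and samples.

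The likeliest explanation is that we have reached sufficient reagent excess, and further dye only adds background. We should choose about 25–30 µmol/L, confirm linearity and blank precision there, and then optimise buffer, zone volumes and flow rate.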